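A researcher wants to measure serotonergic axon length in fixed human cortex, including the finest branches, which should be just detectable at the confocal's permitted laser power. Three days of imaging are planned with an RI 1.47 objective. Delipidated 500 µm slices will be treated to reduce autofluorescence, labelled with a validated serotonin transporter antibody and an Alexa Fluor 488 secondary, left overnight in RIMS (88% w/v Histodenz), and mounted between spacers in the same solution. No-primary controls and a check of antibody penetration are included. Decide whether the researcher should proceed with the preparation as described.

RIMS at this concentration has a refractive index close to 1.47, so it suits the objective and should limit spherical aberration through a delipidated slice. Spacers prevent compression from distorting length. Antibody validation, autofluorescence treatment and no-primary controls address false fibres, while the penetration check addresses an unlabelled core. None of these establishes that the dye stays bright in the mounting solution.

Alexa Fluor 488 is bright and stable in ordinary aqueous buffer, but here it will sit in roughly one molar Histodenz, which carries three iodine atoms per molecule. Concentrated iodinated compounds can quench fluorescence and may change bleaching behaviour, and a dye on an antibody is directly exposed to the solvent. The size of any loss in this preparation is uncertain. However, the finest branches are expected to be only just detectable and laser power cannot be raised, so even modest dimming could erase them while thick axons still look convincing. Length would then be underestimated. Tissue imaged on the third day will also have spent longer in the medium than tissue imaged first, so any progressive loss could appear as a difference between samples.

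The existing controls would miss this. No-primary slices have no specific signal to lose, and bright axons at the centre of a slice could satisfy the penetration check after the faint ones had disappeared.

The researcher should therefore run one small pilot before committing the slices. Image fine fibres near the surface of a thin labelled section in buffer, where clearing matters little, then revisit them at the same settings after overnight and three further days in RIMS, alongside a section kept in buffer to account for repeated imaging. If the faint branches and traced length are retained, proceed as described. If they decline in RIMS, switch to an iodine-free medium matched near 1.47, such as a glycerol-based antifade mountant.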